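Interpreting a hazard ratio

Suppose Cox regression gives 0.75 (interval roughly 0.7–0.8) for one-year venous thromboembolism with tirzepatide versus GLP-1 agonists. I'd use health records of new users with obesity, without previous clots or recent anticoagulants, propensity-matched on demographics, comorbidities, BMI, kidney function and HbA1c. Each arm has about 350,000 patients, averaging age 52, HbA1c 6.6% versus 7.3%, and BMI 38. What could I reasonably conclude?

What I'm really measuring is how quickly a clot diagnosis appears in someone's record. That responds to thrombosis, but also to who gets scanned and whose care is captured. With 350,000 per arm, chance is a minor concern, so I want to know what could give 0.75 if the drugs were equivalent.

The HbA1c gap catches my eye, since it survived matching and favours tirzepatide. To explain the whole result, though, 0.7 percentage points would have to raise the hazard by a third, or roughly 50% per point. Glycaemia is only weakly related to venous thrombosis once obesity and other illness are accounted for. Even a generous assumption of 10% per point moves 0.75 only to about 0.80, so I don't think blood sugar itself explains it.

Could the groups differ in other ways? The gap suggests more weight-management prescribing in one arm and more established diabetes in the other, and tirzepatide's later arrival could mean different calendar years and access to care. A single unmeasured factor would need to be roughly twice as common in the comparator arm and double the clot risk to explain everything. That is a lot after matching on BMI, comorbidities and kidney function in new users of similar drugs, although several smaller biases could contribute. If selection were responsible, I'd expect an implausibly immediate benefit, similar apparent protection against unrelated conditions, and a ratio moving towards 1 within the same starting year and diabetes status.

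I'd conclude that starting tirzepatide is associated with about a 25% lower hazard of recorded venous thromboembolism over one year than starting a GLP-1 agonist, and that the HbA1c difference is unlikely to account for much of it. I'd report that imbalance, run those checks, and give absolute risks, since an illustrative 0.5% baseline would mean only about one fewer clot per 800 patients. The association is reasonable to report, but it doesn't establish that tirzepatide prevents clots.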